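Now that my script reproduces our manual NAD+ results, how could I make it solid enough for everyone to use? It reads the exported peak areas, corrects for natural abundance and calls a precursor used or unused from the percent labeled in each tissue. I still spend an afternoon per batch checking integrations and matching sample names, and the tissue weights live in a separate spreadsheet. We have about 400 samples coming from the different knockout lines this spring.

Fix the used/unused call first, because a precursor can raise NAD+ without labeling it. In small intestine lacking NAD synthetase, BST1 may swap nicotinic acid riboside's labeled ring for unlabeled nicotinamide. Report labeled, unlabeled and total NAD+ per milligram against each genotype's vehicle, with confidence intervals. Judge the response by the total, and rename "unused" to "no label detected."

Then make one sample sheet holding ID, genotype, tissue, treatment, weight and batch. Generate the instrument sequence from it so names always match, and have the script stop on missing or duplicate entries.

Next, flag peaks for review, starting with retention shifts over 0.1 minutes or internal standard areas 30% off the batch median. Inspect only those and a few random others.

Finally, put it in Git with pinned dependencies and your manual results as a test, then have a colleague run a batch unaided before spring.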